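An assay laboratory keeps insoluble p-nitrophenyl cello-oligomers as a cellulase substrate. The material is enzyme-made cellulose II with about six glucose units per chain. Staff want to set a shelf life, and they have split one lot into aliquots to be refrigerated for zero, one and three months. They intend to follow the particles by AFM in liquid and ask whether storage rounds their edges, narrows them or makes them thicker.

Put every aliquot on freshly cleaved, untreated mica. The reason follows from how the images arise.

An image reflects the stored material, the way the surface selects or reorganises it, and the tip's ability to follow it. To assign a change to storage, the last two must stay constant and must leave the edges readable. Graphite fails the second requirement despite its appeal for aromatic groups. It shows this material as soft, circular features with line artefacts, which could be mistaken for ageing or could hide it. On mica, the material appears as rigid sheets.

Height gives no warning. Near-vertical chains set it at about 0.5 nm per glucose plus the label, so it falls around 3–4 nm on either surface.

Deposition must also stay constant, which leads to this routine for each time point.

1. Adjust the aliquot to about 4 mg/mL in water and distribute 60 µL across about 1 cm² of mica.
2. Leave it in room-temperature air for 16 hours.
3. Rinse with deionised water, then chase off the droplets with a light flow of carbon dioxide.
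4. Ring the mica with nail polish and wait for it to harden.
5. Mount it and cover it with about 220 µL of 50 mM sodium acetate, pH 5.0.
6. Scan in tapping mode with a probe of about 0.25 N/m and 5 nm radius. Use little force, as the tip can move sheets.
7. Verify each edge by trace, retrace and a repeat scan. Treat phase as secondary, because it also responds to adhesion.
8. Draw several profiles through each solitary sheet and leave out aggregates. Heights of 8–10 nm suggest double layers or longer chains. If crowding demands less material, use the lower loading throughout.

The resulting trend applies to mica-bound particles after drying and rehydration, and nobody knows what drying contributes. The choice of support rests on limited evidence, which staff can check by putting the fresh aliquot on both surfaces.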